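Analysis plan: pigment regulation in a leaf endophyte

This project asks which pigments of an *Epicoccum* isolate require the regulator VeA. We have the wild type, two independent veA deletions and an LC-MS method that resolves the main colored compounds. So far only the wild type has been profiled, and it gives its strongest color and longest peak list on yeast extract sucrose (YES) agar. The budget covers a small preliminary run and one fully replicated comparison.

The preliminary run will compare wild type and mutant on YES and on a leaner medium, Czapek yeast autolysate (CYA) agar. Choosing by yield alone could conceal regulation: in *Aspergillus niger*, several compounds that require LaeA on CYA are made without it on YES. Whether VeA in *Epicoccum* behaves similarly is unknown, so we will check directly. The main comparison will use the medium on which the wild type makes measurable pigment and the deletions differ from it most clearly. An unchanged pigment will be called independent only on the medium tested.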